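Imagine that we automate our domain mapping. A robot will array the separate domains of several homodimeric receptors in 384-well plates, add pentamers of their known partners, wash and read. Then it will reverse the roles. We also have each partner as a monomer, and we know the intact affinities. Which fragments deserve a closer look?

Include the ones that stay blank. A homodimer's isolated domain can fail in both directions on a plate, yet bind with roughly intact affinity when immobilised for surface plasmon resonance. Follow up only the hits and you may throw away the answer.

So, before you engineer dimers or propose composite sites, put those fragments on a chip beside equimolar intact ectodomain and a tag-only reference. Flow monomeric partner from a tenth to ten times the intact KD, subtract the reference, and fit a saturation curve. Place each site in the smallest piece that keeps near-intact affinity.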